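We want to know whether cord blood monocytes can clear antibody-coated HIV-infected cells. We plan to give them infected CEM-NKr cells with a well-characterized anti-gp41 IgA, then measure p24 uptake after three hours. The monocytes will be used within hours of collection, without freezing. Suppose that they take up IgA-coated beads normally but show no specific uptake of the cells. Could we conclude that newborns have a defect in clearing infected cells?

Damage from storage would be most people's first concern, but your monocytes will be fresh.

The harder issue is that you would be judging a phagocyte by a meal larger than itself. A test that healthy cells may be physically unable to pass cannot diagnose a defect. Tiny particles don't supply the missing control, since they demand far less wrapping.

Adult monocytes, too, can fail to engulf antibody-coated CEM-NKr cells, probably because the line is too large. Beads going in while cells stay out is therefore a pattern you could see with perfectly competent monocytes. You might report an immaturity of newborn immunity that has nothing to do with age.

Base the study on infected primary CD4+ T cells, which are smaller and which adult monocytes do take up. Activate them for 48 hours, use them three to four days after infection, and accept cultures that are 10–40% p24-positive. Test cord and adult monocytes together on the same preparation, at 90,000 monocytes to 30,000 targets, with 0.05–1 µg/mL IgA and a matched irrelevant control. Published experience is inconsistent, so include CEM-NKr in the first run to check how it behaves in your hands. Claim a newborn deficit only if cord monocytes, across several donors, fall short on a target that the adult monocytes clearly engulf.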